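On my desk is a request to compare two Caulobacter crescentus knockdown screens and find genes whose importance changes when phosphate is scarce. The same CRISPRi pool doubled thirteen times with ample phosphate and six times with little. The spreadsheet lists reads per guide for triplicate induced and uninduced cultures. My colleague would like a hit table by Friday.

Depletion in a pooled library can bend with generation number, even for knockdowns that cost the same in both conditions. Simple division leaves that bend behind as false hits. What I want is each guide's departure from the library's shared curve.

So I'll graph the longer screen's log2 fold changes against the shorter's. If the trend strays from a line of slope 13/6, I'll express adequately covered guides as doublings, n = m + log2((x + 0.5)/b). Here m is thirteen or six, x is induced counts per million, and b is the matching uninduced average. Running cyclic LOESS on both conditions' induced samples at once yields n*. I'll turn that into reads using b × 2^(n* − m), matching original sequencing depths and rounding.

A second graph decides how exposure enters DESeq2's phosphate-by-exposure interaction. I'll use induced generations if the slope is 13/6, and plain induction if it has fallen to about one.

Support for the procedure is slim, and it assumes most guides ignore phosphate. I'll check that ribosomal genes rarely score and request single-strain confirmation.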